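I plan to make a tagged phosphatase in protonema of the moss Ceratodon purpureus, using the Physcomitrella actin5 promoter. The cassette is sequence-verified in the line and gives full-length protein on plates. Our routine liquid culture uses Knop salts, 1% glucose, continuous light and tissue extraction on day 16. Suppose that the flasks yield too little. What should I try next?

Most people would blame the construct, but yours has the right sequence and already makes full-length protein.

I would look instead at any ingredient that the cells can live without and that is there to encourage growth. Such additions get judged by how the culture looks, so they can depress production without anyone questioning them.

For a moss growing in the light, glucose is such an ingredient. In illuminated Physcomitrella, 1% glucose or sucrose can remove most actin5-driven product over two to three weeks, and glucose adds no useful biomass. Auxin induces fast-growing caulonemal filaments just as sugar does, yet increases product. The mechanism is unknown, so for Ceratodon this is only a suspicion. If it holds, you could discard a good line because of its medium.

Try dropping the glucose first, and test auxin separately. Set up at least three flasks each of your routine medium, sugar-free medium, and sugar-free medium with 10 µM 1-naphthaleneacetic acid, a dose borrowed from Physcomitrella. Measure fresh weight and phosphatase per gram on days 7, 12 and 16, since agreement after one week wouldn't clear the sugar. If glucose is responsible, the sugar-free flasks should hold more total enzyme by harvest.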